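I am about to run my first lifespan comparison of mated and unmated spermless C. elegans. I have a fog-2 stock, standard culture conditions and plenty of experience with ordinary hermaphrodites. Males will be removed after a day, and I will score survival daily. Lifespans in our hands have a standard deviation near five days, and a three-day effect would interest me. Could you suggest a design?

Build the design around losing more than half of each group. Hermaphrodite assays, which keep about nine animals in ten, are a poor guide.

Among unmated females, the main threat is the intestine pushing out through the vulva, which can remove over half. Very few are lost to drying on the plate wall. Mated females seldom rupture, but about half succumb to internally hatched offspring, even when males stay only a day.

Begin with the deaths required, about 16 × (standard deviation / difference)² for 80% power at the two-sided 5% level. Yours comes to 45. Divide that by a retention of 0.40–0.45, giving roughly 100–115 per group, or use 135 for safety. Add females to replace those that fail to mate.

These proportions have not held in every laboratory. Write down your definition of rupture and test them on a small cohort, watching to the end so that late ruptures count.

Finally, tabulate each group's exclusions by cause. Report lifespan as conditional on avoiding rupture and hatching, then rerun the comparison with both treated as deaths.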